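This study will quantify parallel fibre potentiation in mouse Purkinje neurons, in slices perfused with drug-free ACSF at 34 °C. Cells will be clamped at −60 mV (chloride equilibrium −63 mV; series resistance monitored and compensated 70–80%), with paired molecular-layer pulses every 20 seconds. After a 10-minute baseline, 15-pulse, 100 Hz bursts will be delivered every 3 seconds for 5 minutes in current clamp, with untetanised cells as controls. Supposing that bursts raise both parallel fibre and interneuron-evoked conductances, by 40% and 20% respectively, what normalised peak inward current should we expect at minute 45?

Let's ask how we could get the wrong number with stable series resistance and flat controls. With no GABA-A blocker, our pulses recruit interneurons too, and untetanised cells cannot reveal a burst-induced change in that pathway.

But current is conductance times driving force. At −60 mV, we have about 60 mV driving excitation and only 3 mV driving an outward chloride current. If the two conductances are equal at the peak, our baseline is 60 − 3 = 57 units. Afterwards we have 84 − 3.6 = 80.4, or 141%. Even with inhibition three times larger than excitation, we get about 144%. Disynaptic inhibition also arrives late, which reduces its contribution at the peak.

Could imperfect dendritic clamp undo this? Local depolarisation would increase the chloride driving force and allow some shunting. However, with a 10 mV chloride driving force against 53 mV for excitation, equal conductances still give only about 145%. We would need large, coincident inhibition and poor clamp to move the answer much, and modest test responses make that unlikely.

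We should expect a peak inward current of about 1.4 times baseline at minute 45, with untetanised cells near 1.0, faithfully reflecting parallel fibre potentiation.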